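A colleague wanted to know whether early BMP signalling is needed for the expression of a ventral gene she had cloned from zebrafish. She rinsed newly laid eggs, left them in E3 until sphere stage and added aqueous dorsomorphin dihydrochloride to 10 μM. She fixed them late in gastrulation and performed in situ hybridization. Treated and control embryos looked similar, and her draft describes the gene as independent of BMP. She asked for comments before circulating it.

Repeat the treatment on embryos whose chorions have been removed before dosing. Hers were enclosed throughout exposure, a condition reported to reduce this salt's effect greatly at 10 μM. Unchanged staining may therefore mean that BMP was barely inhibited. Raising the dose first would invite off-target effects.

She should expose both groups to 0.5 mg/mL pronase at roughly 3 hours, stopping when the earliest chorions give way. After three washes in E3, the embryos should remain submerged over a thin layer of 1% agarose. At sphere stage she can apply 10 μM drug or water, incubate away from light at 28°C and fix at 85% epiboly.

She also needs evidence that the inhibitor worked. Siblings stained for cyp26a1 should lose the ventral domain, regardless of marginal and anterior staining. Only then is her gene's response informative, bearing in mind that inhibition is partial.

Evidence for the chorion effect is limited to one laboratory's observation. Repeating her original drug and control conditions alongside, using the same clutch, would show whether it explains her result.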